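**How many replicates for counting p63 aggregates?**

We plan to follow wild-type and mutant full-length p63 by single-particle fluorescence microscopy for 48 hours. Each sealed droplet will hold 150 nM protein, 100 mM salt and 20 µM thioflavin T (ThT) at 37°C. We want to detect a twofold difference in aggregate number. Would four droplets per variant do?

**Best answer**

Your replicate number has to come from pilot counts, and those will be made with the label present while the particles grow. Anything that touches a process to report on it may also alter it, and not necessarily equally in each group. In developing fly eyes, a signalling reporter can leave controls normal yet worsen the defect caused by partly silencing a gene.

Your reporter is ThT, at over a hundred molecules per protein. If it hinders assembly, counts will be low and the gap between variants may be distorted, however many droplets you run.

For p63 this is only a suspicion. With dilute full-length p53, though, just 10 µM suppresses aggregation, probably by binding assembling species, whereas 1 µM shows individual aggregates without significant disturbance.

Grow each variant with 0, 0.5, 1, 5 and 10 µM ThT, then bring all droplets to the same dye concentration just before counting. Keep the lowest dose that allows live detection and matches the reaction grown without dye. Calculate your replicates from the variation between independent preparations at that dose.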